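Dear colleague,

Passing an undemanding test says little about passing a demanding one. Bacteria with damaging edits in essential genes can still appear in sequencing just after recovery, probably living on spare enzyme capacity. They vanish with further growth, so early counts exaggerate which mutations are tolerated.

Likewise, zinc-finger proteins can glow from their tags and run correctly on a blot, yet select no recognisable DNA sequence. Nobody knows why some sources work better. In each case, being present is mistaken for working.

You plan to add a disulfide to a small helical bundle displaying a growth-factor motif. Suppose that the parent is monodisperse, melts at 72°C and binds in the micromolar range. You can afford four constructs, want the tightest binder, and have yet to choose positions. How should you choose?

It is tempting to let stability vouch for the scaffold and look only near the motif. But a preliminary sign misses whatever fails afterwards. Your melting curve, like those early reads and bands, could conceal a defect, here probably misaligned helices, and you would overlook the best repair.

A remote scaffold disulfide can give more than tenfold tighter binding and outdo local ones, though this rests on little evidence. Spend one construct on joining the far ends of the helices entering and leaving the motif, one near the graft junctions, one on tying the motif to the remaining helix, and one elsewhere. Presume none neutral, and rank them alongside the parent by affinity and off-rate.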